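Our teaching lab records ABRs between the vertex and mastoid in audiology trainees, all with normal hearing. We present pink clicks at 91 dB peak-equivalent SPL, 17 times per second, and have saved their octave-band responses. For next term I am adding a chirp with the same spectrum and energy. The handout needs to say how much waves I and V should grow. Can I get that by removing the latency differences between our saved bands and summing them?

Each scalp waveform is the sum of activity along the cochlea, and at 91 dB the base responds to intense low frequencies as well as its own. Your click supplies both inputs at once. A chirp spreads them out in time, which is the probable reason its basal response is smaller. Your sum would retain the full click amplitudes and overstate the benefit.

Pink makes this matter more. The highest band may lose about a third, against very little with white, and the percentage apical gain is no better. Tell students to expect modest wave-V growth and little or no wave-I growth. A white pair should show more benefit for both.

Those sizes are tentative, so measure yours. Record clicks and chirps unmasked and with spectrally matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz, then subtract neighbouring conditions. After aligning the two waveforms in each band, integrate absolute amplitude across approximately 2–5 ms and 5–9 ms. Plot 100 × (chirp − click)/click, with intervals bootstrapped over trainees, and see whether basal bands fall below zero.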